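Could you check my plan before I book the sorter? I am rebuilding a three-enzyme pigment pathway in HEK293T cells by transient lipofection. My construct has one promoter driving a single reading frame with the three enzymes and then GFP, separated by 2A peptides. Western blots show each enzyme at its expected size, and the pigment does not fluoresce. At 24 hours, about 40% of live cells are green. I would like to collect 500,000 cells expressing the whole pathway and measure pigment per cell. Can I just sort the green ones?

Yes, sort on GFP. A single marker becomes misleading when the genes are divided among several co-transfected plasmids. Cells then often express only some of them, even if the DNAs were premixed, and each plasmid needs its own reporter. Your enzymes and GFP share one reading frame on one plasmid, with GFP last. A green cell has therefore made and translated the transcript encoding all three enzymes, and your blots show that the products separate properly. You need neither extra colors nor a correction for partial sets of plasmids.

1. Prepare mock-transfected cells alongside your samples to establish background fluorescence. Include a GFP-only transfection as the control for the pigment assay.
2. Harvest at 24 hours, as in your trial run. Filter the suspension and add a viability dye that is well separated from GFP.
3. Exclude debris by scatter, then gate on singlets and live cells, so that clumps and dying cells do not enter the count.
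4. Set the GFP threshold using the mock sample, and hold it constant across replicates. Record the positive fraction and its geometric mean intensity.
5. Size the culture from the green fraction. At 40%, you need 1.25 million live singlets before any losses. Preparing about twice that is a sensible starting allowance.
6. Collect the green cells, and rerun a small aliquot to check purity. Sort the GFP-only control in the same way.
7. Count the recovered cells, extract the pigment and quantify it against a standard curve. Divide by the cell count, and subtract the per-cell background from the GFP-only control.

Repeat this with independent transfections, and report the result as pigment per GFP-positive cell. Expression levels will vary among cells, so this is an average, but it is an average over the population you want.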